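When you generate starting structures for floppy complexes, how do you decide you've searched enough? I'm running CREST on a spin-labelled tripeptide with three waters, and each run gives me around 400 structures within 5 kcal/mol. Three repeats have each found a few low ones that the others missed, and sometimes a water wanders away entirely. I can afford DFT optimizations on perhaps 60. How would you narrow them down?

I'd stop when two or three independent searches in a row add no new structural family within about 2 kcal/mol of the minimum after DFT reranking. You may not be there yet, but some of your new structures could just be water permutations or flipped hydrogens.

1. Rerun with --nci, whose confining wall keeps the waters nearby, and set --uhf 1 for a single nitroxide. Use four to six starts with different backbone folds, label rotamers and water sites. GFN-FF is a cheap way to broaden the search, provided you reoptimize with GFN2-xTB.
2. Pool everything within about 6 kcal/mol and remove duplicates with CREGEN. Discard structures with detached waters or altered bonding, but keep waters bound through other waters.
3. Group the rest by backbone and label torsions and hydrogen bond pattern, treating the waters as interchangeable. Ordinary RMSD counts swapped waters as different structures.
4. Run r2SCAN-3c single points on several members of every family, or on the whole pool if affordable. This matters most, because xTB can misrank these complexes by several kcal/mol. Check that the spin stays on the label.
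5. Spend about 40 optimizations on the best members of the lowest families, and 10 on distinctive higher ones, such as extended backbones or water bound to the nitroxide. Unrestricted r2SCAN-3c is suitable here too.
6. Keep the last 10 for whatever turns up when you restart CREST from the best DFT structures. If any of the higher families dropped into the lowest 2 kcal/mol on optimization, your cutoff was too tight, so explore those first.

For populations, add quasi-RRHO free energy corrections, since electronic energies favor compact structures. Single-point Hessians in xTB make that affordable, and CENSO can automate much of the filtering.

If your real target is solution behavior, use implicit solvent throughout, or switch to clustered snapshots from explicit-water MD, because three waters alone tend to overstabilize folded, bridged structures.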